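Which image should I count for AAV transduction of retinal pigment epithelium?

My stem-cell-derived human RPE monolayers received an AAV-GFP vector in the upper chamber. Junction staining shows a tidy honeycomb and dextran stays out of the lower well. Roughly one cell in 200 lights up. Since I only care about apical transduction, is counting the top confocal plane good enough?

No. That plane favors any unpolarized cells resting on the honeycomb. They meet the vector first and leave your barrier tests looking normal.

Acquire the entire depth and inspect each GFP cell orthogonally. Score it as integrated when it joins the junctional network with its nucleus among its neighbors', or overlying when it rests above that network. Keep two totals, and express integrated positives as a percentage of integrated cells.

Overlying doesn't automatically mean artifact, because sheets can eject cells after entry. Check whether vector-free inserts carry equally many, whether earlier positives lie within the sheet, and whether apical rinses contain shed positives.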